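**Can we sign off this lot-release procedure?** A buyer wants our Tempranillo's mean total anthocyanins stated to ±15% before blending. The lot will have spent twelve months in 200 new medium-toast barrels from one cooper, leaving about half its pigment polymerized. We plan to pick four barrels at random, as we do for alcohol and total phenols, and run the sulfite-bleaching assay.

**Best answer:** You are borrowing a sample size from directly measured quantities for one found by difference. Two readings can each be steady to a few percent while the small distance between them swings widely, so uniformity in other tests tells you little.

In your assay those readings are color in acid and scaled sulfite-resistant color, which converge as wine ages. Probably as a result, the anthocyanin estimate can have a coefficient of variation (CV) of 30–50% across nominally identical barrels whose phenols vary by only 3%. At 37%, four barrels give a 95% interval of about ±59%. Your certificate could be far too high or too low, and a sound lot could be refused.

Hold the signature, because ±15% by this method means sampling roughly two dozen barrels. First run HPLC or the pH-differential assay beside it, on the same samples from individual year-old barrels. For unknown reasons, these methods can give just 3–10% in other wines. If yours comes out near 10%, agree on that method with the buyer and write five randomly chosen barrels into the procedure.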